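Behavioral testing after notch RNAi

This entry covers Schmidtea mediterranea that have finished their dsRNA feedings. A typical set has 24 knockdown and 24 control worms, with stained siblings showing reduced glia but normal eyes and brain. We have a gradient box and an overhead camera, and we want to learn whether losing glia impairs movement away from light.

1. Film five minutes from a central start, with room light blocked. Treat this as a baseline, because rested worms lacking glia can pass.
2. Give both groups 20 continuous minutes at 50 to 100 rpm, 25 to 30 centimeters below an LED lamp. This is the essential step, since sustained stimulation exposes defects that a quick tap may miss. The settings are not widely validated, so try spare controls first and reduce the load if they falter.
3. Match dishes and water volumes, and check for warming, which would confound the result.
4. Refilm immediately in staggered batches, without dark acclimation, because worms might recover. Rerun some unshaken worms to check repetition.
5. Log positions each minute, scoring dark high. Keep nonarrivals, as they may be the phenotype.
6. Subtract the control change from the knockdown change (each after minus before), modeling batch and repeated measures. A negative result indicates impairment under load.
7. Review speed and heading to separate locomotion from steering, and verify depletion. Attribute cautiously, because Notch also acts outside glia.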